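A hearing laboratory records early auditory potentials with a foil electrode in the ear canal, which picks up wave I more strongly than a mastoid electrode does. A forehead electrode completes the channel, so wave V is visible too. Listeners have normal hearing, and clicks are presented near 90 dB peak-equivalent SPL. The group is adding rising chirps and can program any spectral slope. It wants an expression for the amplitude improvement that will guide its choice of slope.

The electrode sums activity along the cochlea, so write the click response as C(t) = Σcₖ(t). If a chirp only moved each band by dₖ, its response would be Σcₖ(t − dₖ). No band would shrink, and emphasizing the widely dispersed low frequencies would look best.

However, a basal place also responds to intense low frequencies. As a simple illustration, take its on- and off-frequency responses as oscillations with amplitudes 1 and r. A click drives them together, giving 1 + r. A chirp compensating τ(f) = 4.54 × f^(−0.436) ms, with f in kHz, presents 1 kHz about 2 ms before 4 kHz. With a resulting phase difference φ, the surviving fraction is

S = √[1 − 2r(1 − cos φ)/(1 + r)²].

S cannot exceed one, and it falls as r rises toward one. A pink slope raises r, while percentage apical gain stays about the same. Expect basal losses of a few percent with white and up to about a third with pink. Thus white should give more benefit for both waves, and pink may give none for wave I. Moving the electrode cannot undo a loss arising in the cochlea.

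To measure the terms:

1. Match each click and chirp in energy and magnitude spectrum.
2. Record both at the working level, in quiet and with spectrally matched noise highpassed at 8, 4, 2, 1 and 0.5 kHz. Difference neighbouring conditions, keeping the last as the lowest band.
3. Align each band's waveforms and integrate absolute amplitude near 2–5 and 5–9 ms, adjusted to your latencies.
4. Bootstrap 100 × (chirp − click)/click over listeners. Look for basal negatives and check that the bands explain the broadband change.
5. Consider wave-I-specific delays only if the I–V interval falls steadily with band frequency and alignment on average wave-I latencies beats alignment on wave V. Validate individual alignment on held-out trials.

The mechanism is inferred and the sizes are provisional, particularly for this electrode. Measure again near threshold or with hearing loss.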